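A few seconds of 440 nm light, meant to activate a protein in cells, can briefly weaken the cyan glow of a luciferase sensor, possibly by exciting its substrate. The sensor's yellow-to-cyan ratio climbs as though signalling had begun.

Prostate cancer monolayers deprived of hormones can give more fluorescence in a resazurin viability test after anti-androgen treatment. There are no extra cells, but each seems to process more dye. Both interventions act on the means of measurement.

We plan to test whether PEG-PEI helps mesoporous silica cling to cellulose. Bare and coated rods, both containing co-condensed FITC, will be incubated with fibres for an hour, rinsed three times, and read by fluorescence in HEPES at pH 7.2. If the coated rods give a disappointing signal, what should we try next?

The modification being tested also surrounds the label, so it can shift the reading independently of adhesion.

- The intervention is blue light, drug or polymer.
- The reporter is luciferase, resazurin or fluorescein.
- The mistaken verdict is signalling, growth or weak binding.

The parallels cannot supply the direction, and surface charge wrongly suggests brightening. On the limited evidence available, adsorbed PEG-PEI dims such silica roughly 5- to 20-fold, perhaps through local acidity. Better binding could therefore look worse.

Before reformulating, measure both suspensions at equal silica concentration. Then rock the rinsed fibres overnight in 1 M NaOH to dissolve bound silica, and read the liquid at 490 nm excitation and 520 nm emission. Calibrate each formulation with its own dosing suspension, digested alongside with the same amount of fibre.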